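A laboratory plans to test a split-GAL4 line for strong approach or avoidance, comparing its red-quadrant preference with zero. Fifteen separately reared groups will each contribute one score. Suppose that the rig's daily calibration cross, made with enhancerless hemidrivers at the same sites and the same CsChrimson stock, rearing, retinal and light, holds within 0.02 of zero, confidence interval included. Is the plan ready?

Flies sharing an arena may influence each other, but taking one score per group already allows for that.

A subtler matter is that zero represents no intervention at all. Such a reference misleads when the accompanying treatment does something alone, as when shaking plant stems in solvent yields chromosome doubling that is then ascribed to a drug. Empty split-GAL4 flies can be attracted to red light, making neutral neurons seem appealing and aversive ones neutral.

The bias, however, equals the matched control's preference. The calibration cross is exactly that control, and under these conditions its preference is negligible beside a strong response. Testing against it and testing against zero will therefore largely agree. The plan can run as written, with a clearly positive index read as approach and a clearly negative one as avoidance.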